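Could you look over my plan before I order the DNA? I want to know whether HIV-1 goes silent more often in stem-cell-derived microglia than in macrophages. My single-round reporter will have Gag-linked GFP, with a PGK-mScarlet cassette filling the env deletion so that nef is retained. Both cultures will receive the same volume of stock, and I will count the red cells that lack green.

Put PGK-mScarlet after the second tat and rev coding exons, sacrificing Nef and leaving env disabled. Your proposed site is in their intron, where a cassette can starve cells of Tat and Rev and imitate latency.

Titrate the stock on both cell types and compare them at equal percentages of red cells. Equal volumes may infect them unequally, and heavier infection lowers the silent fraction.

Findings vary between labs and may not extend to microglia, so first compare gag-normalized tat/rev RNA after transfecting the reporter and its parent.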